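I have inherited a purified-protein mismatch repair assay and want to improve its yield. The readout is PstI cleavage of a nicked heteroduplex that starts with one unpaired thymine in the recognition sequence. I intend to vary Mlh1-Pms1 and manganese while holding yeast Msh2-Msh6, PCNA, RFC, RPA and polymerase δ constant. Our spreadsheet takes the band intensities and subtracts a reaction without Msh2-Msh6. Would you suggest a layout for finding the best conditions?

Subtracting a reaction without Msh2-Msh6 is customary, but it can mislead in both directions. It may remove too much, because polymerase δ can displace strands more freely without that complex. It also misses false product: PstI nicks the strand opposite the unpaired thymine, and an adjacent Mlh1-Pms1 incision in the thymine-bearing strand splits the unrepaired molecule. Both of your variables promote incision, so you could end up optimizing breakage.

Lay out the experiment in pairs. At every combination of endonuclease and manganese, run one complete tube and a twin lacking just the polymerase, with Msh2-Msh6 present in both. Digest with PstI and your linearizing enzyme, and have the spreadsheet compute 100 × fragments / (fragments + full-length linear DNA). Choose the condition with the largest reproducible difference between twins. Keep both raw percentages in your report, because the subtraction is approximate.

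At that condition, check that catalytically dead Mlh1-Pms1 clears the twin's signal. Then replace Msh2-Msh6 with its F337A mutant, which still limits displacement but is defective in recognizing mispairs. Repair that depends on recognition should be lost.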